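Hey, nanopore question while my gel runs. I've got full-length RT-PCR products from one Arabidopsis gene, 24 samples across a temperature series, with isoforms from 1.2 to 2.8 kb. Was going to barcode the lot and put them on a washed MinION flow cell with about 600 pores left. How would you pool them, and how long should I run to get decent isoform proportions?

I'd pool all 24 in equimolar amounts and run overnight, aiming for at least 5,000 full-length reads per barcode. That gives a sampling error of about ±1.4 percentage points at worst (95% interval), and 600 pores should be plenty.

1. Clean each product with 0.8x beads and quantify by Qubit. Convert to moles using each sample's rough average length from the gel, since the isoform mix may change with temperature.
2. Use the native barcoding kit, because rapid barcoding fragments the molecules. Start with about 200 fmol per sample, which is 260 ng at 2 kb, then pool equal volumes after barcoding. If the previous run contained this gene, avoid its barcodes where possible.
3. Use Short Fragment Buffer for the final washes, as Long Fragment Buffer selects against molecules under about 3 kb.
4. Recheck the pore count and load the amount your kit version recommends for this size, keeping any spare library for a reload.
5. Run with live high-accuracy basecalling and check the counts after an hour. You need 120,000 usable reads, so budget for 300,000 to 500,000 raw reads to cover uneven barcodes and filtering. That may take only a few hours, and you can stop once the weakest barcode reaches the target. Aim nearer 20,000 each if isoforms around 1% matter.
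6. Align with minimap2 in splice mode and count only reads spanning both primer sites, so fragments aren't mistaken for short isoforms.

If output fades early, wash and reload. If only a few barcodes lag, make a small second pool of those.

Your main error will be length bias, since both PCR and sequencing tend to favour the 1.2 kb product over the 2.8 kb one. Trends across temperatures should hold if cycle numbers were low and matched. For absolute proportions, put a known mix of short and long templates through the same PCR and sequencing, using an extra barcode or a later run.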